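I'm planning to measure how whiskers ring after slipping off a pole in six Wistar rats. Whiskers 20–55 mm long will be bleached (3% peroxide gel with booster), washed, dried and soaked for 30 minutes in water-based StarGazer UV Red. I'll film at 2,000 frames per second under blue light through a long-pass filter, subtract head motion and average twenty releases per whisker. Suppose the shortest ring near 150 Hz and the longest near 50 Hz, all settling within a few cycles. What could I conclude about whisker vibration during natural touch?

We can start from frequency scaling as the square root of stiffness over mass. Even a generous 1 μm dye coat on a shaft of roughly 40 μm radius adds about 5% mass, lowering frequency by 2–3%, somewhat more if it collects at the tip. If mild bleaching cost 10% of stiffness, we would lose another 5%. Our threefold spread corresponds to a ninefold change in stiffness over mass, far beyond either effect.

Soaking does soften keratin and increase damping, but a fibre this thin loses that water over roughly tens of minutes. Allowing an hour or two before filming deals with it, and untreated whiskers are already well damped by air, keratin and the follicle.

Can the camera keep up? We get about 13 frames per cycle at 150 Hz and 40 at 50 Hz, enough to align releases and fit a brief decay.

We can conclude that slips excite brief, strongly damped ringing, with shorter whiskers ringing faster. Taking three cycles as typical, it lasts roughly 20–60 ms. Those values should approximate untreated whiskers after similar slips, supporting short vibration transients during touch. They do not establish frequencies during sustained contact, or whether rats use the differences to encode texture.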